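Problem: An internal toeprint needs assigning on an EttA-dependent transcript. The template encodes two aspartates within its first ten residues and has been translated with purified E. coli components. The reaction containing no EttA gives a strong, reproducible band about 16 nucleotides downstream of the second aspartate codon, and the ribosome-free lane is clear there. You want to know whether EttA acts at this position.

Solution: Compare reactions with and without active EttA. The trapping mutant EttA-EQ2 is useful when ribosomes leave no band without the factor, probably because they fall off. Your factor-free reaction already shows ribosomes staying at the candidate site, so trapping is unnecessary. Run buffer and 5 µM EttA on the original template and an aspartate-to-asparagine control, with an initiation marker and a sequencing ladder. If EttA clears the band and the control lacks it in buffer, report a stable, motif-specific stall that EttA rescues. Confirm the responsible residue with reporter point mutations.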